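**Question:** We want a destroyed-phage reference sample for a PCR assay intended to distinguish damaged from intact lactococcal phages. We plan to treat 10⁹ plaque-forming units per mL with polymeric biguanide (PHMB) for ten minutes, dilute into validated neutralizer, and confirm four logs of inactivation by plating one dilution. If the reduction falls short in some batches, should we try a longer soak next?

**Best answer:** Many people would first blame variable carryover of active sanitizer onto the plates, but your validated neutralizer covers that.

Consider instead the assumption that one observed event represents one particle. When several units act together and are scored once, their number is underestimated. At hyperexcitable fly synapses, signals attributed to single packets of transmitter probably include several released together, so using them as a yardstick undercounts the packets in a larger response.

Your event is a plaque, which a whole cluster of infectious phages can found. PHMB can gather phages into clusters without breaking them, and neutralizer validation never tests that, because it keeps phage away from active sanitizer. A longer soak might deliver the number you want while your "destroyed" reference remains rich in intact particles. You could then blame the PCR for detecting them correctly.

Run a time course next, sampling at 0, 2, 10, 20 and 30 minutes in three trials. Work out titers separately from consecutive tenfold dilutions. Repeated disagreement between dilutions, or rebounds exceeding a water control's scatter, means you should suspect aggregation and assign no log reduction. Even smooth results can hide stable clusters, so before adopting the reference, compare treated and untreated phage by electron microscopy, looking for empty heads and broken or detached tails.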